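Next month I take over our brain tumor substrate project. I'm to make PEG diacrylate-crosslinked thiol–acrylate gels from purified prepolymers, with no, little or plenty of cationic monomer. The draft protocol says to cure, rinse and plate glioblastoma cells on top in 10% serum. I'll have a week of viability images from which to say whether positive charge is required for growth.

Following the draft would make charge look required, and purifying the prepolymers won't prevent that. Uncharged gels that are dialyzed and then disinfected in ethanol hold around ten times more live cells at a week, about as many as heavily charged gels. No one has pinned down why. It's known for just one line, so I want to see it with ours.

That means two sets of every recipe, especially the uncharged one, cast from sterile stocks. One stays rinse-only. For the other I'll book several days of dialysis in water and an hour in 70% ethanol, keeping both steps since neither is known to suffice. Each set then needs three washes in PBS and an hour in 37°C medium before I plate them side by side with plastic wells. On days 3 and 7 I'll count living and dead cells and note rounding. I shouldn't expect the gels to match plastic.

Should the gap hold, I'll say only that it outlasts this treatment. Should it close, I'll write dialysis and ethanol into the protocol for all our gels.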